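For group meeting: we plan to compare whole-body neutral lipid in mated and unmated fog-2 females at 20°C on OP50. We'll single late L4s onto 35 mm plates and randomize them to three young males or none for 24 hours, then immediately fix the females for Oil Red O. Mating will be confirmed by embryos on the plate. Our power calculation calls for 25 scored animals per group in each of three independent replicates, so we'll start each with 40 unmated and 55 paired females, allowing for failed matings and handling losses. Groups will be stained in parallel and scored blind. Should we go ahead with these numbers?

We need 25 scored animals from each starting group, so we can lose 15 of the 40 unmated females and 30 of the 55 paired ones. The question is whether anything about these worms would push us beyond those margins.

Mating failure is the first candidate. Our late L4s will moult within several hours at 20°C, leaving most of the day with three young males on a small plate. Females lacking sperm are receptive partners, and laying should start within hours of insemination. Because fog-2 females make no sperm of their own, embryos are good evidence of mating, and the occasional unfertilized oocyte looks different. Even if only 70% mate and we then lose a quarter during staining, we still have about 29.

Wandering deserves a thought, because virgin females may leave food more readily than reproducing animals and dry out on the wall. That could drain the unmated group over several days, but ours spend just 24 hours on the plate, some of it as larvae or in lethargus. Losing a tenth that way and a quarter of the remainder in washes would leave 27. The short exposure also answers the worry about males killing their partners, since mating-induced shrinkage and early death take days to develop.

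We might also wonder whether the groups will be comparable at fixation. Virgins retain stacked, yolk-rich oocytes, whereas mated females carry embryos and export lipid by laying them. That would complicate a claim about intestinal stores alone, but we are asking about whole-body neutral lipid, so it belongs to the effect we want to measure. Excluding failed matings could select slightly for faster developers, though staging at late L4 should keep that small.

Both groups clear the target under fairly pessimistic assumptions, so we can be quite confident in the allowance. We should go ahead with 40 unmated and 55 paired females in each of the three replicates.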